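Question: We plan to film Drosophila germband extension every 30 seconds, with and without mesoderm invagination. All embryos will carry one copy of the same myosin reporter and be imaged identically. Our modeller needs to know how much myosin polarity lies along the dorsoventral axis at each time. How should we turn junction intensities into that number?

Best answer: Unequal brightness is the obvious worry, but your reporter dose and imaging match.

You will be comparing differently deformed tissues against a fixed direction. A score that responds to two things misleads when its change is credited to only one. Here, the mesoderm's pull can swing myosin-rich junctions towards the dorsoventral axis, so that projected polarity rises with nothing added. Labs disagree about this, and anyone claiming recruitment should check for it.

Your modeller, however, wants the polarity along that axis, however it got there. Any rotation belongs in the answer, so ordinary projection is right.

Synchronise the movies to extension onset. For each cell, fit junction intensity as m + a·cos2θ + b·sin2θ, with θ measured from the anteroposterior axis. Take −a as the projected score, average it within each embryo, and hand over the time courses with embryos as replicates.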